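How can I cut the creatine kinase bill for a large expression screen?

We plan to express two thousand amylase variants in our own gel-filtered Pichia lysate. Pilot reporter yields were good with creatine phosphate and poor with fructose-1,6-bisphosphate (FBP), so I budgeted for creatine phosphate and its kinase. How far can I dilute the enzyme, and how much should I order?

Best answer: Hold the order, because you may need no kinase. FBP runs on the lysate's glycolysis, which your filtration probably deprived of essential small molecules. Unfiltered Pichia lysate can instead give around twice as much protein with FBP as with creatine phosphate. That figure is not firmly established, so check it: prepare a new batch, filter just a portion, and try both sources in each portion with one reporter. Topping up filtered stock with NAD and phosphate apparently won't do, and NAD can hurt crude reactions. Budget for whichever pairing performs best after tuning.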